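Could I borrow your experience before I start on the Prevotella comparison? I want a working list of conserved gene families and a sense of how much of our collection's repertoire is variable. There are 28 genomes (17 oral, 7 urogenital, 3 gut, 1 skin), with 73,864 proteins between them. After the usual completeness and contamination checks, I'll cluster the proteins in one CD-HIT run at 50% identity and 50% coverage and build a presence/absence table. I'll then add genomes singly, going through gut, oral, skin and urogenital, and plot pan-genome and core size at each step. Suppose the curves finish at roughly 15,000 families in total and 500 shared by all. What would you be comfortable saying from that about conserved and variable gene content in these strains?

Let me start with the scale. You have about 2,640 proteins per genome, so 500 shared families would account for roughly a fifth of a typical genome, or a little more allowing for paralogues. Against 15,000 families overall, they are about 3% of the repertoire. That is believable for a collection spanning a genus as diverse as Prevotella.

I did pause over adding the genomes by body site. Each genome is only credited with families that haven't appeared yet, so the first oral or urogenital genome could produce a jump that would shrink if it came later. Does that touch what you're asking, though? You cluster everything once, so the presence/absence table is fixed before any curve is drawn. The final pan-genome is every family in that table, and the core is every family present in all 28 columns. Any order gives the same two totals and the same list. It would matter if you used the steps to credit a body site with extra diversity, or the shape to extrapolate to unsampled strains, but neither of your aims depends on that.

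So I'd go ahead as planned. I'd be comfortable saying that, at 50% identity and 50% coverage, these 28 genomes contain about 15,000 protein families, of which about 500 are detected in every genome and about 14,500, or 97%, are missing from at least one. That 97% describes the pooled families, while the variable share of an individual genome is roughly four fifths. Take the 500 as your working list of strictly conserved families, which I'd expect to be rich in translation, replication and central metabolism. These strains share a small core and carry a large variable repertoire.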